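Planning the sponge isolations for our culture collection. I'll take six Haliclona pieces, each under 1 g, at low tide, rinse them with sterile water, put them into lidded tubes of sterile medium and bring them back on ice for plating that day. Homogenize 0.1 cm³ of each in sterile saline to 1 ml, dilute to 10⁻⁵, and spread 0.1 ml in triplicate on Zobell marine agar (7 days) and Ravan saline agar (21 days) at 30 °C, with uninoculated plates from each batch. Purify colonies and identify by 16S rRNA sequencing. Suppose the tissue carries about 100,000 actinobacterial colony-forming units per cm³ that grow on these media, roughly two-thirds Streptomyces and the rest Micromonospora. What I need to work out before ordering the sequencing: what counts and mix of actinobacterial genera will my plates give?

An actinobacterium inside one of these pieces experiences a brief rinse, a few hours in cold medium, homogenisation in saline and then warm agar. The wait in medium could matter if Streptomyces multiplied and changed the mix. That would take at least a doubling or so, and on ice neither genus should grow appreciably. Both tolerate brief chilling well, particularly as spores, so the plated population should resemble the collected one.

Airborne spores could enter a tube at the shore, which uninoculated plates would not reveal. However, each 0.1 cm³ portion holds about 10,000 resident actinobacterial units. Even a 1% contribution would require about 100 contaminants in that portion, whereas a briefly opened tube might admit a few, with no chance to multiply. This is negligible.

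On the agar, Micromonospora develops more slowly and may still be tiny at seven days, while other marine bacteria may crowd the richer Zobell plates. This could bias picking towards Streptomyces, but the 21-day Ravan plates and the dilution series give slower colonies time and room.

The homogenate is a tenfold dilution of tissue and contains 10,000 units per ml, so spreading 0.1 ml gives about 1,000 actinobacterial colonies. Counting that homogenate as 10⁻¹, the expected numbers per plate are about 100 at 10⁻², 10 at 10⁻³, one at 10⁻⁴ and usually none at 10⁻⁵. The 10⁻² and 10⁻³ plates are therefore the ones to count and pick. They should give roughly two Streptomyces for each Micromonospora, or about 67 and 33 at 10⁻², with the latter most fully represented on Ravan. Across six pieces in triplicate, the 10⁻³ plates alone should offer about 180 actinobacterial colonies per medium, roughly 120 Streptomyces and 60 Micromonospora, so the sequencing order can be set by how many isolates the collection needs.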